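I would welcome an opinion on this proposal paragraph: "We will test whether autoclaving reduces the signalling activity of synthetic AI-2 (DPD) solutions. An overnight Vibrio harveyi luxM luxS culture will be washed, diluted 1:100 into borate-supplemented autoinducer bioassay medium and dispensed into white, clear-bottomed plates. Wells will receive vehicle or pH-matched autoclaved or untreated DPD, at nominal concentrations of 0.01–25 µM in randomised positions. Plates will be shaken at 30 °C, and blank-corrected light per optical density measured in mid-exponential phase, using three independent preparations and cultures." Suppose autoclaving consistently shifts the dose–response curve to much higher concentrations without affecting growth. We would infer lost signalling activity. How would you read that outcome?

The main question is whether autoclaving could shift the curve while leaving the signal intact. Your reporter makes neither AI-2 nor the LuxM autoinducer, so endogenous production of either cannot explain the difference. It can still make CAI-1, but washing and dilution reduce carryover, and accumulation should be similar in wells that grow alike.

The autoclave vessel deserves a thought, because hot borosilicate glass can release boron, and LuxP recognises the borate adduct of DPD. However, supplementing the medium should swamp that contribution, and extra borate would tend to increase the response. Evaporation of water would likewise make the solution appear more potent. A change in acidity could affect both DPD equilibria and luminescence, but you have matched pH. Light leaking through the clear plate bottoms could raise the readings of dim wells, although with randomised positions it is unlikely to produce a large, consistent shift.

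Heating a reactive dicarbonyl can also generate products with effects of their own. General toxicity fits poorly with unchanged growth. Luciferase inhibition need not affect growth, but because any inhibitor would rise with the dose, it should tend to lower the plateau or bend the top of the curve downwards. A competitive antagonist is harder to exclude, yet a solution containing one would still have reduced signalling activity, which is all you propose to infer. The distinction would matter only if you converted the shift into a percentage of DPD destroyed.

I would read the outcome as you do and go ahead as planned. I am fairly confident that a large rightward shift with normal growth would mean that autoclaving had reduced the signalling activity of these solutions, with little risk that the assay itself created the effect.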